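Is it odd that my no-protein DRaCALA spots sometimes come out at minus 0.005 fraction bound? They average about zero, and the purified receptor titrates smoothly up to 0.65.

No, that's normal. Fraction bound is calculated by subtracting the estimated free ligand in the inner spot from the total signal there. With no protein, those two numbers are nearly equal, so counting noise and small differences in circle placement put the result on either side of zero. Blanks that average zero and a smooth titration to 0.65 say the assay is working well.

Keep the negative values in your averages and fits, since setting them to zero biases the baseline upward. When you fit the Kd, let the maximum float, because DRaCALA curves commonly plateau below 1.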